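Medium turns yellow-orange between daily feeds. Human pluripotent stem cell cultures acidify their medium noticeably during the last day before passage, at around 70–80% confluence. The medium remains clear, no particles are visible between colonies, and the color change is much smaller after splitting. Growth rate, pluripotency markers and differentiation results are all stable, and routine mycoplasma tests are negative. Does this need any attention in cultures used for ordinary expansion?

No, this is normal and needs no special attention for ordinary expansion. Human pluripotent stem cells rely heavily on glycolysis and release a lot of lactate, so the phenol red turns yellow-orange when cell numbers are highest. Clear medium, a smaller color change after splitting, negative mycoplasma tests and stable performance all fit ordinary metabolism.

Keep feeding daily and passaging at around 70 to 80% confluence. If you would like a little more margin, give about 50% more medium on the last day, for example 3 mL instead of 2 mL per well of a six-well plate. That is also useful when the next feed will be late. Splitting slightly earlier or seeding a little more thinly works too, but there is no need to add buffer or change the CO2 setting.

It would be worth acting if the medium began turning bright yellow within a few hours of feeding, or if you saw more cell death, slower growth or spontaneous differentiation. In a dense culture, that usually means it needs splitting sooner, since prolonged acidity stresses the cells. Cloudiness or rapid yellowing in a sparse culture would suggest contamination, while a color shift in cell-free medium in the same incubator would be a reason to check the CO2. With what you describe, carry on as you are.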